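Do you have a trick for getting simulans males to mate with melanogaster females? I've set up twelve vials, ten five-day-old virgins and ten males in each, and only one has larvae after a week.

Use much younger females. Five-day-old melanogaster virgins reject simulans males well, so set them up within a few hours of eclosion.

- Age the males apart from females for four to seven days, and use 15 to 20 per 8 to 10 virgins.
- Push the plug down to leave 2 to 3 cm of space for the first two days.
- Allow males a day to recover from CO2, keep vials in a normal light cycle at 22 to 25°C, and flip every three days.

If that fails, try two or three other simulans strains, since they vary greatly in success. Keep your productive vial going, but check its offspring. Without a rescue allele you should get only daughters, so sons suggest a nonvirgin mother.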